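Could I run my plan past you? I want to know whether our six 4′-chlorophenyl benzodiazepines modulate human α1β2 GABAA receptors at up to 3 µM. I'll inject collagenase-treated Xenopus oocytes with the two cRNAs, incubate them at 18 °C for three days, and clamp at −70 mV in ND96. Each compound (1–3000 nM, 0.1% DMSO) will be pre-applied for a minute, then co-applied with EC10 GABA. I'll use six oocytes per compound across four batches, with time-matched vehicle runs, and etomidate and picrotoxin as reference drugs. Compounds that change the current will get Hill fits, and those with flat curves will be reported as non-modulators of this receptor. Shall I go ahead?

The usual benzodiazepine assay relies on a γ2 subunit, because the classical high-affinity site lies between α and γ2. Receptors made from α1 and β2 lack that site, so flat curves would say little about activity at α1β2γ2. Here, however, the question and the proposed conclusion both concern α1β2 itself. Benzodiazepines can also act at other sites, including transmembrane ones, and 4′-chloro substitution can favour nonclassical pharmacology. The experiment is therefore meaningful, and adding γ2 would answer a different question.

A negative result still requires evidence that modulation was detectable. Diazepam would be an unreliable reference at these concentrations, but etomidate acts at β–α interfaces, works well with β2 and does not need γ2. Picrotoxin confirms that the current can be blocked. Homomeric β2 channels are unlikely to contribute much GABA-evoked current, so responses should mainly represent the intended receptor. EC10 GABA leaves ample room for potentiation, and appreciable inhibition should also be visible with ordinary expression levels.

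Some compounds of this family bind the mitochondrial translocator protein, raising the possibility of indirect effects through neurosteroids. Substantial steroid accumulation is unlikely during brief applications to a perfused oocyte. Solubility is also unlikely to be limiting at 3 µM in 0.1% DMSO, while pre-application allows time for binding and matched vehicle runs account for drift. Weak effects might emerge only at higher concentrations, but those lie outside the stated question. A curve still rising at 3 µM would demonstrate modulation even if its Hill parameters were poorly constrained.

None of these risks appears strong enough to justify a change, so the experiment should go ahead as planned. With working reference drugs, flat curves would support, with fairly high confidence, reporting the compounds as non-modulators of human α1β2 receptors at up to 3 µM under these conditions.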